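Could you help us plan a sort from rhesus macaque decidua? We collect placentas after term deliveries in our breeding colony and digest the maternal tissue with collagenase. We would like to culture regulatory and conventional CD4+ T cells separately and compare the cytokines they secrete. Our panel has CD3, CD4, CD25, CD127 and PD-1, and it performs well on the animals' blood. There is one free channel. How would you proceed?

Give that channel to a CD26 antibody verified for rhesus cells. In human decidua, a CD127-low gate misses some real Tregs, and your animals may be similar. The human findings are limited and inconsistent between groups, so start with a pilot.

Surface-stain digests from several animals, fix them, and stain FOXP3 and Helios. Compare CD25-high CD26-low, with no CD127 restriction, against your present gate. Count the double-positive cells in each. Dividing by all gated cells gives purity, while dividing by all double-positive CD4+ cells gives recovery. Switch if CD26 recovers more at acceptable purity, and leave your blood gates as they are.

For the conventional culture, collect CD25-low/intermediate cells with a margin below the Tregs, irrespective of PD-1 or CD127. In humans, PD-1-high FOXP3-negative cells look like conventional effectors expressing interferon-gamma, so discarding them could remove important cytokine producers.

Finally, restain both sorted fractions. A few stray effectors could explain cytokines in your Treg wells, and claiming suppressive activity would require its own assay.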